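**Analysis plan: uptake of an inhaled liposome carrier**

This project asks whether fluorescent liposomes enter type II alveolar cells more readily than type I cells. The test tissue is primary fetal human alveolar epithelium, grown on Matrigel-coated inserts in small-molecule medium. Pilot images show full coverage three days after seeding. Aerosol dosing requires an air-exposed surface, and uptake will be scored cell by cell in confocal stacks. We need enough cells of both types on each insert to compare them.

The scarcer type II cells will limit precision, so the culture schedule is chosen to build their numbers. They accumulate after the sheet closes and do so better under medium. Draining the inserts on day 3 would leave fewer to score.

Both chambers will therefore stay filled until day 14, with feeding every two to three days. We will then remove the apical medium, allow seven days for junctions and surfactant production to mature, and dose on day 21.

Type II cells will be classified by HTII-280 and type I cells by HTI-56. Surfactant proteins will not define identity, because immature cells express them widely. For each insert, we will report type II abundance as 100 × HTII-280+ cells / total nuclei, cells per area, and mean uptake in each class. Imaging will be budgeted for roughly one type II cell in ten.

Support for these timings is narrow. Spare submerged inserts from each lot will be stained on days 3, 7, 14, and 21 beforehand, and the lift moved to where abundance levels off.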